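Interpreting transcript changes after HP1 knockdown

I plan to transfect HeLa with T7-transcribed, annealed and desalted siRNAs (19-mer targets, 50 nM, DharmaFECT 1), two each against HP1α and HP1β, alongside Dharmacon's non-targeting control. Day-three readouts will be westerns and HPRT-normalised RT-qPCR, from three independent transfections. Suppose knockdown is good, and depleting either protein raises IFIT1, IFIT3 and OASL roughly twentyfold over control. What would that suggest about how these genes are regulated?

Suppose we conclude that HP1 represses these genes and later prove wrong, despite good westerns, concordant siRNAs and a quiet control. What do all four targeting siRNAs share that the control lacks? They were made by T7 polymerase, whereas the Dharmacon control is chemically synthesized.

T7 transcripts begin with a 5′ triphosphate, and the polymerase also makes longer double-stranded by-products. Annealing and desalting remove neither. Base-paired triphosphate RNA activates RIG-I, which HeLa cells possess, and we are delivering it into the cytoplasm at a substantial dose. IFIT1, IFIT3 and OASL are among the most responsive targets of the resulting IRF3 and interferon signalling, so twentyfold induction is well within reach. Short synthetic duplexes usually provoke little response, which is why our control would look fine. Agreement between siRNAs cannot help, because they share the same chemistry.

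Could HP1 loss contribute by derepressing these genes or endogenous repeats? It could, but we would need each paralogue to be separately required, whereas one known contaminating activity explains the whole pattern. A shift in HPRT is very unlikely to approach twentyfold.

The likeliest reading is therefore innate sensing of our siRNA preparations, and the result would not establish regulation by HP1. We should repeat with chemically synthesized versions of the same sequences and include a T7-made non-targeting duplex. Phosphatase treatment followed by size purification is another useful check. I expect the T7 control to induce these genes and most of the induction to disappear with synthetic siRNAs. Only a remaining effect, rescued by siRNA-resistant HP1, should be attributed to HP1.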